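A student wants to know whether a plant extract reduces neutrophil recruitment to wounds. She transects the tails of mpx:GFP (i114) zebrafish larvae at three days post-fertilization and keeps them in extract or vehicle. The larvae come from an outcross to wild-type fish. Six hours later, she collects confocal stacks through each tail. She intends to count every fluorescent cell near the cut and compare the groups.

**1. When does counting every cell of one color misrepresent a leukocyte population at a tail wound?**

It does so when the reporter also marks another cell type. The macrophage line mpeg1:mCherry (gl23), for example, labels some neutrophils, so its red total overstates macrophages. Users of that line should add mpx:GFP and score cells filled evenly with both colors as neutrophils.

**2. Does this student need a second reporter or a subtraction?**

No. She is counting neutrophils with mpx:GFP, and her larvae carry no mpeg1 transgene. Even the neutrophils that would be red in a gl23 background belong in the green total, so adding that reporter would leave her answer unchanged. Her planned count is appropriate.

**3. How should she finish the analysis?**

She should use one threshold and one region throughout, such as from the end of the caudal vascular loop to the wound edge. With treatment labels hidden, she should step through the slices, separate touching cells and count each green leukocyte once. She can then compare extract with vehicle, using one total per larva.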